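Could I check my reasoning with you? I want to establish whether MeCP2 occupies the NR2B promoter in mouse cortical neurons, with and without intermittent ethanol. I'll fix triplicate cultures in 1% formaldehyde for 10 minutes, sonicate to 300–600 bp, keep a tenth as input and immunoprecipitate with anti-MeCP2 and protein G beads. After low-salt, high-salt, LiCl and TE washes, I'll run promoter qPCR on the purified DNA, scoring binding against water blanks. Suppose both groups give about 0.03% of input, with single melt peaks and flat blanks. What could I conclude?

I'll start by turning 0.03% into molecules. Roughly a million cells carry two million promoter copies, so I would recover about 600. That amplifies comfortably, about eight cycles behind a one-tenth input aliquot, assuming the percentage is corrected for that fraction.

Now I'll set that beside what sticks without any MeCP2 recognition. Crosslinked chromatin adheres to beads, antibodies and tubes, and even after these washes, background commonly amounts to roughly 0.01–0.1% of input. Only three fragments in ten thousand need to survive to explain the entire signal, which is well within that range.

Would my checks distinguish the two? Water never met chromatin or beads, so flat blanks only show that the PCR reagents are clean. A single melt peak indicates one product, but nonspecifically retained promoter DNA gives exactly the same product. Agreement between groups doesn't help either, because shared background would produce it too. Weak, real occupancy could also give 0.03%, so I can't infer absence.

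I could therefore conclude only that a little NR2B promoter DNA reached the eluate. I would have established neither MeCP2 occupancy nor that ethanol leaves it unchanged. I would repeat with matched nonimmune IgG on the same chromatin from each group, and include a known MeCP2-rich target, such as major satellite DNA, and a region expected to have little binding. Because MeCP2 coats neuronal chromatin broadly, MeCP2-depleted cells would be the strongest specificity control. Only with promoter recovery reproducibly several-fold above background would I claim binding and compare the treatments.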